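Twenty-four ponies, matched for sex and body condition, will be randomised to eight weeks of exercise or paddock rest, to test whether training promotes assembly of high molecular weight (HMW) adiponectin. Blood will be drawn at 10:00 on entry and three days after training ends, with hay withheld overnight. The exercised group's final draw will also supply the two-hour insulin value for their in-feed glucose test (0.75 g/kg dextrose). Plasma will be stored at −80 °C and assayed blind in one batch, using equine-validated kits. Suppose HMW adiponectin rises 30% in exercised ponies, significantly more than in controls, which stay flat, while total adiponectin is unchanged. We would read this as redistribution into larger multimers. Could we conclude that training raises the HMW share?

The quantity of interest is the ratio of HMW to total adiponectin. A 30% rise in HMW with an unchanged total raises that ratio by 30%, for example from 0.40 to 0.52. The issue is whether training is the only available cause.

Randomisation and concurrent controls account for season and starting condition. A fixed sampling hour accounts for daily rhythm, and blind assay in one batch removes batch differences and reader bias. Entry samples are stored eight weeks longer, but equally so in both groups. Three days without exercise should allow the immediate effects of the last session to subside, and a change in plasma volume cannot alter a ratio.

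Feeding state remains. Hay is withheld overnight, but the exercised group's final draw also provides the two-hour insulin value, so those ponies must have eaten dextrose at about 08:00. As described, their entry samples and all control samples are fasted. The glucose meal therefore precedes only the set of samples in which HMW rises.

For a 250 kg pony, the dose is about 190 g, against roughly 45 g of glucose in the entire extracellular fluid. Even partial absorption should raise insulin severalfold, and insulin influences adiponectin secretion. The meal could still be dismissed if the circulating pool were far too slow to respond in two hours. In the example above, the shift amounts to 12% of total adiponectin. Taking illustrative half-lives of 3 to 15 hours, about 9–37% of the pool turns over in that time. The slow end would make a meal effect of this size unlikely, but the fast end leaves room for altered secretion or clearance of particular multimers to contribute substantially. The size and direction of any such effect in these ponies are unknown, and a steady total does not exclude opposing changes among the forms.

The proposed result would thus show a higher HMW share after training plus a glucose meal, and could not be attributed to training alone. The final adiponectin sample should be drawn fasted at 10:00 in both groups, with the dextrose given afterwards and a separate insulin sample taken two hours later. If the difference appears in those fasted samples, it supports the conclusion that training raises the HMW share.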